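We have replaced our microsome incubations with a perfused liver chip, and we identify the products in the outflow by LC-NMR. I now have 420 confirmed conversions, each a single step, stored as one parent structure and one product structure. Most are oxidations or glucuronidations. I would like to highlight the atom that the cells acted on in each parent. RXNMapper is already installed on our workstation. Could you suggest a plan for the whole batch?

Align each pair by maximum common substructure (MCS), and mark atoms whose bonding changes. Your records omit co-reactants, whatever instrument produced them. RXNMapper can fill an added group with existing atoms, inventing changes, which probably explains why it trails MCS by roughly twenty points of exact agreement. LocalMapper does about as well as MCS. Evidence for this ranking comes from one database, so label a random sample by hand. Score exact, partial and neighbour-only matches separately, and inspect the partial ones for parent atoms relocated into new groups.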